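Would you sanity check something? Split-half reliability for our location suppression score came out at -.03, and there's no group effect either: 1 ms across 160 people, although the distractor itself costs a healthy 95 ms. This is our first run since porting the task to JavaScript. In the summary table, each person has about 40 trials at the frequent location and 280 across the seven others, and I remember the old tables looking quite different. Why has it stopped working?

It looks as though the port lost the probability manipulation. Forty out of 320 is exactly one in eight, so your frequent location is no more frequent than the others. With the usual 65% bias, you'd expect 208 trials there and 16 at each of the rest. With nothing to learn, capture stays healthy while the suppression score is just noise, hence the zero effect and reliability.

To confirm, tabulate actual distractor positions from a few raw files, by person and block. If they're flat, look for uniform sampling where the weights should be, or a frequent location being redrawn every trial. If the peak moves between blocks, the assignment is being reset and needs setting once per participant. If each person has one stable peak, the task worked and the summary is mislabelling it, which you can fix by rescoring. That's less likely, since mislabelling would usually give counts near 16.

Build the trial list with exact counts and shuffle it, then run a dummy session through the analysis and compare it with an old table. Add an automatic check on the proportions before relaunching.

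If the positions really were uniform, these 160 people can't tell you about learned suppression and you'll need a rerun, but they give you a good baseline for capture at each location.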